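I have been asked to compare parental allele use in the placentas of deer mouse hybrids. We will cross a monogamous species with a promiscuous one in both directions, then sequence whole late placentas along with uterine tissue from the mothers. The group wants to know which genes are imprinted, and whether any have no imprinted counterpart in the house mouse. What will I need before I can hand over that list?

Above all, I need to know whose RNA I am counting. The mother's cells carry only her alleles, so they will look like maternal imprinting whichever way we cross.

I can correct against the uterine samples, but in late house mouse placenta some genes expressed by maternal cells beside invasive trophoblast stay strongly maternal after bulk correction. That is probably leftover contamination, with real imprinting possible for some. I don't know whether deer mice behave alike, so I have to check.

After correcting and filtering, I will set the X aside and compare the parental split of my novel calls with that of validated imprinted genes. I will also look for each maternal candidate in stage-matched cell-level expression data, if any exist. A balanced list absent from maternal cells could go to ordinary validation. A nearly all-maternal list, or expression in maternal interface cells, would leave those calls open.

For a candidate central to our argument, I would try purified trophoblast. Meanwhile, I will list novel maternal autosomal genes as unresolved and exclude them from the species comparison.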